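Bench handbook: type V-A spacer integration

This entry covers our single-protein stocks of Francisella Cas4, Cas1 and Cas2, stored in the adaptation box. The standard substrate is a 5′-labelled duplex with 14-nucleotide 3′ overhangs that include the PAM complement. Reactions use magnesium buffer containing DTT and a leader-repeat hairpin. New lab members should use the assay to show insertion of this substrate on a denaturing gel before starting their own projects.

1. Start with only Cas4 (about 5 µM) and substrate (10 nM) for 30 minutes at 18 °C. Cas1 can stop Cas4 from trimming, so a complete master mix yields no visible integration.
2. Confirm that shortened DNA remains, because free Cas4 can digest it entirely.
3. Now introduce Cas1 (1 µM), Cas2 (5–10 µM) and hairpin (150 nM) for 30 minutes at 30 °C, so that the trimmed ends can integrate.
4. Quench with EDTA and proteinase K, and run beside an all-together control, since this order has limited, qualitative support.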